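A gut physiologist would naturally assume that a noxious inflation of the colon engages its pain signalling fully. Apparently it needn't. In isolated mouse colon, drugs against the messenger substance P reduce nerve firing during prolonged, high-pressure inflation but not the standard brief one, which probably releases too little messenger.

I also read about pigment cells cultured without their usual skin neighbours. An extract that amplifies the neighbours' hormone can leave pigmentation genes untouched, until a trace of hormone, inactive by itself, is added. Each standard assay omits the circumstance in which the tested thing counts.

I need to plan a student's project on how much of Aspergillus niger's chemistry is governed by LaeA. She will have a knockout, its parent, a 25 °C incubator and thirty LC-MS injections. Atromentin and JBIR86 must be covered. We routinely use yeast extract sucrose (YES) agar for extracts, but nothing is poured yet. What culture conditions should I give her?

Our routine was chosen for yield, with no thought of whether it makes a regulator necessary. Where nothing depends on a factor, removing it shows nothing. Deleting laeA is my equivalent of adding the drug or extract, and YES could be the assay that conceals its effect. She would undercount LaeA's targets.

Unlike the pigment researchers, I have no known signal to add, since the mechanism here is unexplained. What is known is that YES bypasses the LaeA requirement for asperrubrol, atromentin and JBIR86, while Czapek yeast autolysate (CYA) agar reveals it. Liquid minimal medium won't substitute, because the last two aren't detected there. She should use CYA, with 30 g sucrose and 5 g yeast extract per litre plus the standard salts, and extract three plugs per plate after seven dark days.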